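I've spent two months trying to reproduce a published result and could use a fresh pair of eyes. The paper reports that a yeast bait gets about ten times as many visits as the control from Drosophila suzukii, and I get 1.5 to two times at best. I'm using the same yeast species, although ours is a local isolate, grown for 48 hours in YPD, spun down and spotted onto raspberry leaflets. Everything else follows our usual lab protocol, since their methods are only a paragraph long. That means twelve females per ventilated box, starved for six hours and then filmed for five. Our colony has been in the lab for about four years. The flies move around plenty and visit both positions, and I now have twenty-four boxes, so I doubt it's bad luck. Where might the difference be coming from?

First compare your control with theirs. These flies can visit plain agar several times as often as water, so if you use gel and they used water, that could explain the gap. To check, run yeast against each, and agar against water. Keep agar as your main blank, as water can flatter a bait.

If the controls match, my best bet is your isolate, since strains of one species can differ greatly in attractiveness. I'd check these in order:

1. Request their strain and run it alongside yours.
2. Spinning down discards most accumulated volatiles, and YPD cultures can smell quite different from those on fruit. Compare pellets, whole culture and yeast grown in sterile raspberry juice, each against its matching blank.
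3. Leaflets and moisture may inflate control visits, especially as odour spreads. Rescore first choices and the first 30 minutes of your existing videos, which you can do today.
4. Your flies may be less responsive. Try overnight starvation with water, then recently collected flies.

Ask the authors about their scoring too, as traps can give much larger ratios than repeat visits. If matching everything still gives twofold, report that.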